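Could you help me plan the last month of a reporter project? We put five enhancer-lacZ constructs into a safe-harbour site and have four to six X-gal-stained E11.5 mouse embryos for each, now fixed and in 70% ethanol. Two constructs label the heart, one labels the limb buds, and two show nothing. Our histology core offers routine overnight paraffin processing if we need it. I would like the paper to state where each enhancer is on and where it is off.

Most people would score the intact embryos and send only ambiguous ones for routine histology. That can lose liver activity twice over. An embryo with a stained liver may look plainly negative there, probably owing to the organ's own colour and its position beneath the heart. Routine processing then uses xylene, which can wash out X-gal product. I suggest this plan instead.

1. Photograph everything before cutting. Score the liver apart from the heart, and regard its negatives as unconfirmed.

2. Select at least two embryos from all five constructs, including the blank ones, plus a stained nontransgenic control. In a bigger panel you would favour heart-positive or liver-accessible enhancers, but five is few enough to cover.

3. Decline the overnight programme and write "no xylene" on the request. Ask for 20 minutes in each of 80% ethanol, 95% ethanol and three changes of absolute ethanol, followed by 20 minutes in each of 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Xylene-free dewaxing and mounting are sensible too.

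4. Request 5 µm sections that pass through heart and liver. Photograph them uncounterstained in bright field, and use haematoxylin and eosin on neighbouring sections for anatomy.

5. Check first that the known heart or limb staining came through, because otherwise an empty liver means little. Then look for intracellular blue in the liver on at least two sections, absent from the control. Include the sinusoidal erythroblasts, which are round and darkly stained, as well as hepatocytes.

6. Accept a domain when two independent embryos agree, the convention for targeted insertion. Cut further embryos if something new turns up.

7. Publish positive/scorable counts beside the examination method, describing any unsectioned negative liver as "not detected in whole mount".

There is no reliable figure for how often liver is missed, so your scores may well hold. The limb call can rest on the photographs, and a liver finding would not cancel a heart call.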